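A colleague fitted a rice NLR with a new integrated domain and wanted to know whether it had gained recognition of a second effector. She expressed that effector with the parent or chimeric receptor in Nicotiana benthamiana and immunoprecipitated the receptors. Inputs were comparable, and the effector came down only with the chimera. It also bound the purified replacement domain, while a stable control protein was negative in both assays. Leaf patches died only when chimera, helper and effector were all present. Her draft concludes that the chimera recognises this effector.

The telling detail is the empty lane for the parent receptor. The parent shares everything with the chimera except the integrated domain, yet it did not recover this effector at comparable input. The shared regions are therefore not enough to produce the band.

Domain swaps become hard to read when an effector, typically the receptor's original one, comes down both before and after the exchange. It may then be attached to the retained parts of the protein without activating anything, and a domain-deleted receptor is needed to find out. Her claim concerns an association that appears only with the new domain, so the parent already supplies the comparison she needs.

The ordinary reading holds. The pull-down shows a gained association, the purified proteins show direct binding, and the cell death shows activation that depends on both effector and helper. The non-binding control argues against general stickiness.

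I would accept the conclusion as written, with no further constructs. She should present the inputs, pull-downs and leaf scores together, with the usual independent repeats.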